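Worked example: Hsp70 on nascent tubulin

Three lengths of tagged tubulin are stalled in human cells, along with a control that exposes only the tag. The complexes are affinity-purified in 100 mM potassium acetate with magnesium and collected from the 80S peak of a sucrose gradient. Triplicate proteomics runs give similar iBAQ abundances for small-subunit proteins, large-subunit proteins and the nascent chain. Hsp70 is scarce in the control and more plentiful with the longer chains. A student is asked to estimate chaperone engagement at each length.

Recovered Hsp70 can be misleading when a harsh wash has removed the 40S subunit, because the uncovered face of the 60S may offer the chaperone new sites. These complexes, however, were collected as 80S particles in mild buffer and contain both subunits in equal amounts. The interface is still covered, so the ordinary calculation is appropriate and there is no need to map interface contacts first.

1. Set the ribosome reference. In each run, average the iBAQ values of the large-subunit proteins. Because iBAQ is roughly proportional to molar amount, this average stands for one copy per ribosome.

2. Divide the Hsp70 value by that reference. Raw intensities alone would confuse a better yield of complexes with stronger chaperone binding.

3. Subtract the corresponding ratio for the tag-only control. This accounts for Hsp70 carried along by the beads, the tag or the ribosome itself.

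4. Express the result per chain by dividing by the number of nascent chains per ribosome. That number is about one here, so the adjustment is small.

5. Work through each replicate separately, then plot the mean and spread against chain length. Give more weight to differences between lengths than to exact copy numbers, since iBAQ compares one protein across samples more accurately than it compares different proteins.

The student can read the rise above the control as recruitment of Hsp70 as more tubulin emerges from the tunnel. This fits the chaperone's preference for hydrophobic stretches that an incomplete protein has not yet buried.

The usual qualification concerns loss. Hsp70 binds reversibly, and some will dissociate during capture and centrifugation. The values should therefore be reported as approximate occupancies of the purified complexes, which probably understate engagement in the cell. A figure for living cells would require a measurement made within them.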